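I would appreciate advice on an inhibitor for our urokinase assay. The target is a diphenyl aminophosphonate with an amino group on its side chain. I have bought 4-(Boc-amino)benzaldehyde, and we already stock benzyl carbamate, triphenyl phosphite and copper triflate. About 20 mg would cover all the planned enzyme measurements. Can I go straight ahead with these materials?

Yes, you can. An azide is needed in place of Boc when the aldehyde is a flexible, lysine-like chain, which cyclises with one Boc and barely condenses with two. Your nitrogen is an aniline, held across a rigid ring where it cannot reach the aldehyde, and Boc works for such side chains. Stir the three components with catalytic copper(II) triflate in dichloromethane at room temperature for 16 hours, purify, and deprotect with trifluoroacetic acid. Allow for a condensation yield of roughly 30–50%, and check that with a small batch because examples are few.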